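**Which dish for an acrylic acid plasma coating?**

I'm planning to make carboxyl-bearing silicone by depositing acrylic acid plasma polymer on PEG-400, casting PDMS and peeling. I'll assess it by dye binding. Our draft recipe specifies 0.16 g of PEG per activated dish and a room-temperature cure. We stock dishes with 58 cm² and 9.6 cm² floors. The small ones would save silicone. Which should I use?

**Best answer**

With a fixed amount of liquid, choosing the dish also chooses the depth under your film. That can decide whether a thin coating survives being cast on, probably because its wrinkles must reach the bottom to brace it.

You would have about 25 μm in the wide dish and 150 μm in the small one. The established skins on PEG-400 transfer at 20–30 μm and fail beyond roughly 50 μm. Yours might be stronger, but I'd suspect that the small dish will give nearly bare silicone, and that you'd misread weak staining as poor retention of carboxyl groups.

Start with the wide dish. To get so little liquid evenly across it, flood the activated, preweighed dish and drain it upside down at about 35° in a vacuum chamber. Try an hour, then adjust until the balance shows 0.13–0.20 g left. Because your coating is different, measure its wrinkles from crest to trough and test a few depths, beginning under half that height. Keep a depth at which the skin closes and the rinsed silicone wets at every spot you test.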